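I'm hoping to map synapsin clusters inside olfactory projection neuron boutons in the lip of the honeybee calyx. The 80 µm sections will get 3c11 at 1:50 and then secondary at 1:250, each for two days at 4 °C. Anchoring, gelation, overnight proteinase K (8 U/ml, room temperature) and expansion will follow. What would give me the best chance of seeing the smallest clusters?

Expanded tissue is generally dimmer than conventionally mounted tissue, so staining just once may leave small clusters too faint. Keep your first staining, then repeat both two-day incubations at the same dilutions after digestion and before expansion. This seems to boost the signal despite the protease, though the support is only informal and 3c11 is not guaranteed to respond.

Use one brain to compare single staining, repeated secondary and full restaining. Add a gel that gets both secondary rounds without ever meeting primary. Hold imaging depth and settings constant, and correct for how far each gel expands. You want the clusters to brighten while that control stays dark.

Why would antibodies help after proteinase K? The reason isn't known. Digestion may open access to epitopes that survive, or fresh secondary may attach to anchored fragments of your first primary. Repeating both covers either possibility.

Use full restaining for your maps if it wins, or secondary alone if that ties. If the clusters gain no specific signal, leave the extra round out.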